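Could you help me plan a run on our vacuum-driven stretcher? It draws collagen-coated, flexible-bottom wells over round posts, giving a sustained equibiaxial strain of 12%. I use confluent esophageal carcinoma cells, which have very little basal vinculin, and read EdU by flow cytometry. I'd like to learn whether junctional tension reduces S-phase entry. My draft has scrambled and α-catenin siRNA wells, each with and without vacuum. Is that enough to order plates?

Order extra, because that whole comparison should run under focal adhesion kinase (FAK) inhibition. Your device stretches cells through their matrix, so it can stimulate FAK and offset junctional growth suppression, however faint the basal vinculin. Your scrambled wells might then show nothing for knockdown to reverse.

First, stain spare wells for FAK phospho-Tyr925 and image the basal plane. Labs get differing results, and the support comes from limited uniaxial work, so check that your strain raises this signal. If it does, titrate PF-573228 from 10 µM to the minimum that blocks the increase without detaching or arresting cells.

Then use four conditions, each with and without vacuum: vehicle, drug alone, drug with scrambled siRNA, and drug with α-catenin siRNA. Dose two hours early and never wash out. After six hours of strain, add 10 µM EdU and keep the vacuum on for another two.

Compute stretched over unstretched EdU fractions and compare their logarithms across four or more runs. Look for a drug-revealed decrease that α-catenin depletion removes, then confirm it by blocking FAK another way.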